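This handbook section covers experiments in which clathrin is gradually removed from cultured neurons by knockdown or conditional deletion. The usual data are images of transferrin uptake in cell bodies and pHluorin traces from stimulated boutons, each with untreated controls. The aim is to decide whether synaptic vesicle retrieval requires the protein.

1. Quantify background-subtracted clathrin staining relative to untransfected neighbors. Transferrin cannot certify depletion, because its uptake largely fails with a quarter remaining, while retrieval carries on.
2. Collect daily from about 70% loss to at least 90%. Retrieval collapses at around an eighth remaining, even at physiological temperature.
3. Plot both readouts against measured protein, since each has its own threshold. Unchanged retrieval demonstrates tolerance only of the loss achieved.
4. Confirm where the drop occurs in your preparation, because results vary among laboratories.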